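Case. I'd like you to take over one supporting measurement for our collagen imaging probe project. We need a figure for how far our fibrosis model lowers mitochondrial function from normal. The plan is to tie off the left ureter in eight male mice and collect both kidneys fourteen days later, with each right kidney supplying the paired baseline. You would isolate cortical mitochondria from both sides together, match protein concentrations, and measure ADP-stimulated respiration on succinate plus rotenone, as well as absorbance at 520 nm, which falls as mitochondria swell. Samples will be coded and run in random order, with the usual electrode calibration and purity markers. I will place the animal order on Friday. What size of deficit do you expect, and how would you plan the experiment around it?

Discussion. Fourteen days of complete obstruction is known to cause severe tubular injury, so I expect respiration to fall. Succinate with rotenone bypasses complex I, and isolation favours the surviving mitochondria, so the measured loss may be milder than the tissue damage suggests. My rough guess from general knowledge of the model is 40%, but relative to what?

A paired control works when treating one side leaves the other unchanged. Here the right kidney takes over all filtration for two weeks. It grows and reabsorbs more sodium, work paid for largely by cortical mitochondria, while sharing the injured animal's circulation. Its respiration per milligram could rise through adaptation or fall through stress. If normal is 100 and the obstructed side is 60, a right kidney at 120 gives a 50% deficit, while one at 80 gives 25%. It might stay near 100, but nothing in this design could show that, and the requested figure is explicitly the fall from normal.

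Could the measurement itself mislead me more? Processing the sides together, coding and randomizing deal with drift and handling bias. Fibrotic cortex may contribute more nonmitochondrial protein to the pellet, but the planned purity markers should expose that. Absorbance at 520 nm reflects scattering, and mitochondria that are already swollen may have little further to fall, but the starting readings will show that, and respiration supplies the main figure. None of these needs another experiment. The baseline does, because coding and calibration cannot correct a reference that the surgery itself changed.

Friday's order should therefore include eight more males of the same strain and age, with all sixteen randomized to ligation or sham surgery and both groups represented on each isolation day. I will compare obstructed left kidneys with sham left kidneys, keeping the right kidneys as a secondary measure of compensation.

I am confident of a deficit and much less sure of its size. I would plan around roughly 40% lower ADP-stimulated respiration, be unsurprised by 20 to 60%, and report the figure against the shams.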